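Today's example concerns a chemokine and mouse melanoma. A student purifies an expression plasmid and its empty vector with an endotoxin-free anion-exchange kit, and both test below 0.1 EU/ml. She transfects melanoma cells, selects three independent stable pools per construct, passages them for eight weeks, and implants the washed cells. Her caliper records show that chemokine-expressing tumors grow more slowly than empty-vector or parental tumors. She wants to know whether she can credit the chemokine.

She can make the ordinary comparison with empty vector. Let's see why.

Plasmid purity becomes a worry when you repeatedly inject DNA made in bacteria into or around a tumor. Even a preparation that passes the endotoxin assay can slow growth, probably because another bacterial immunostimulant comes through the kit. The evidence is limited, but in that setting you would extract every plasmid with Triton X-114 and see whether the delay vanished before blaming CpG motifs.

Now, what went into her mice? They received washed cells, eight weeks after transfection. All those passages have diluted away whatever accompanied the DNA, so further plasmid purification would gain her nothing.

First, she confirms chemokine secretion in each pool, because surviving drug selection does not guarantee expression of the insert.

Second, she measures proliferation in culture. If the chemokine pools already divide slowly in a dish, she need not invoke a host response to explain their small tumors.

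Third, she checks that the implants were matched for cell number, viability, and passage.

Fourth, she calculates each volume as length times width squared, divided by two, and compares whole growth curves. She fits log volume against time, construct, and their interaction, allowing for repeated measurements within mice and for mice sharing a pool. This step matters most, because one unusual pool can masquerade as a gene effect.

Fifth, she compares empty-vector tumors with parental tumors to see whether selection or the resistance marker altered growth.

If the delay holds across the independent pools, she can conclude that expressing the chemokine slows growth in this model.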